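Living cells react to being prepared for an experiment, and their reaction is easily recorded as their nature.

Plant biologists, for example, test gene switches by having a bacterium carry them into cotton seedlings. Some bacterial strains give far more signal than others, for unknown reasons, but they also turn up the plant's wound response. A switch that responds to injury could therefore look naturally active. Any preparation that cells can sense may enter the result in this way.

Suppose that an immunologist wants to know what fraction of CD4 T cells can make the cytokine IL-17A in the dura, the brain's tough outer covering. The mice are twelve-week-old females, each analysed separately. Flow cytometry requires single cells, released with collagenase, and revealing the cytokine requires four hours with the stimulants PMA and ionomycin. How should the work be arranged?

One of these procedures is rough on cells, and the other needs them to perform. Cells still coping with one insult often withstand a second poorly. Digestion, like the bacterium, is meant only to make measurement possible, yet it probably leaves T cells less able to survive stimulation. A dura has few to spare, so deaths would make the fraction noisy, and selective deaths could shift it either way.

The botanist can choose a gentler strain, whereas the immunologist can change the order. Stimulating the dura whole and digesting afterwards is reported to preserve viability substantially better, though this is one laboratory's unquantified observation. Give the intact tissue four hours at 37°C in medium with 10% serum, 20 ng/mL PMA, 1 µg/mL ionomycin and the secretion blocker brefeldin A. Then digest for 30 minutes with 2.5 mg/mL collagenase D and 125 µg/mL DNase I, filter and stain.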